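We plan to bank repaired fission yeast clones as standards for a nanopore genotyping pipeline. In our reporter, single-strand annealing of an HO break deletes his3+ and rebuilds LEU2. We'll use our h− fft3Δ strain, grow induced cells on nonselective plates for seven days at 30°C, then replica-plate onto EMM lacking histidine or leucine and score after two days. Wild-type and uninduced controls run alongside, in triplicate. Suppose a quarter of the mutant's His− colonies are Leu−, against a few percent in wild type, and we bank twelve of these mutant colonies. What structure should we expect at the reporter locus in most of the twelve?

A colony that grows on neither plate tempts us to infer a deletion that removed his3+ without rebuilding LEU2. Fft3 belongs to a family of remodellers that assist resection, so a shift towards end joining is conceivable. But simple rejoining at the HO site would usually preserve histidine prototrophy. Destroying his3+ generally takes more loss of DNA, and once resection exposes both repeats, annealing should be the easy outcome. Losing the chromosome or a large arm segment would kill our haploid cells.

Could these instead be uncut reporters in cells that have silenced his3+, or old colonies that simply transfer badly to minimal medium? Both would score as double negatives. Either should also appear among uninduced mutant colonies, however, so our existing control can expose them, and neither readily explains a class that depends on induction.

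What that control cannot test is how well the mutant expresses a rebuilt LEU2, because uninduced cells do not have one. Wild type cannot answer that either. Deleting fft3 changes chromatin as well as repair, including nucleosome turnover and the boundaries that restrain silent domains, and the repaired region must reassemble its chromatin after extensive resection. LEU2 is also a budding yeast gene, whose single copy may provide little spare activity in fission yeast. Reduced expression, compounded by slow recovery from a week-old colony, could leave a correctly repaired clone looking Leu− after only two days. A quarter of colonies could fall below that threshold without any change in repair pathway.

Our forecast is therefore that most of the twelve will carry the ordinary annealing product, with his3+ and the intervening DNA deleted and one intact LEU2 that is poorly expressed. We consider this more likely than not, though some true rearrangements may be present. Since a mislabelled standard would make correct nanopore calls look wrong, we will amplify across each clone's reporter and Sanger sequence the product before assigning its genotype.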